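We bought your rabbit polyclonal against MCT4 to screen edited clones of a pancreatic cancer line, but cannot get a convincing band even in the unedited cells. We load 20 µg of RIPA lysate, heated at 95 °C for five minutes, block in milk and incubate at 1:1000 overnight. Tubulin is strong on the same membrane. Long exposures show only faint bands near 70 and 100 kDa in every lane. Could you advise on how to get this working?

The most likely problem is the 95 °C step. MCT4 has twelve transmembrane segments and can aggregate when boiled, while tubulin is unaffected. It normally runs at about 40 to 50 kDa, so the faint 70 and 100 kDa bands are probably nonspecific and should not be used to score clones.

Prepare fresh lysate with protease inhibitors, sonicate briefly and split it in reducing sample buffer. Compare 37 °C for 30 minutes, 70 °C for ten minutes and your usual boil, loading 30 to 40 µg per lane. Include MDA-MB-231 lysate as a positive control, and transfer the stacking gel too, since signal near the wells suggests aggregation.

If only the positive control works, your line probably expresses little MCT4. Expression can differ between stocks, so check your unedited cells against the control by RT-PCR. Try 24 to 48 hours at 1% oxygen to induce it, or enrich for membranes. If mRNA and protein remain undetectable, switch to an expressing line, since your knockout may have removed nothing.

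If the control is also weak, try the antibody at 1:500 in 5% BSA, and check your anti-rabbit secondary with another rabbit primary, especially if your tubulin antibody is mouse.

If the unboiled control stays blank, please send us the lot number and uncropped images so that we can investigate the antibody. In the meantime, you can shortlist clones by sequencing across the cut site.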